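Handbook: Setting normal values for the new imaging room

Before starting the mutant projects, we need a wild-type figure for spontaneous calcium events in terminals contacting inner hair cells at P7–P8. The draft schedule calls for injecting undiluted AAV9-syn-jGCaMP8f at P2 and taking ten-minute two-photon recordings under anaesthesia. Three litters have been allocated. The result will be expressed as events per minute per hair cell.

The schedule relies on a virus to fill very small terminals with indicator in under a week. Even undiluted stock may reveal only around a tenth of the events a transgenic shows, probably because faint signals sink into noise.

1. Substitute Snap25-GCaMP6s litters, or Cre-dependent GCaMP6f crossed with NeuroD1-Cre. Sufficient expression matters more here than sensor generation.
2. Preserve the duct membranes during surgery, because rupture exaggerates supporting-cell waves.
3. Include pillar and modiolar terminals, because their activity differs.
4. Correct motion and calculate (F − F0)/F0 from baseline F0. To exclude noise, require peaks over twice the trace's standard deviation and over 200 ms wide at half maximum.
5. Combine each cell's terminals, merging peaks within one second to avoid double counting, and divide by ten minutes.
6. Plot rate against brightness and noise. An average far below one per minute suggests missed events.
7. Validate any future vector against these animals. Support for the viral shortfall is limited and its cause unconfirmed, so other constructs may do better.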